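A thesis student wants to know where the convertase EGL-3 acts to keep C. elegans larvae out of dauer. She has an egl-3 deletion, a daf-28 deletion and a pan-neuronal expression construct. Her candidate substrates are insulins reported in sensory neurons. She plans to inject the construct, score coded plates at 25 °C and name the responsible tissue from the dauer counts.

Begin with what produces a count. Dauer frequency reflects the net insulin signal, and losing a convertase probably removes both agonists and antagonists. A single mutant can thus look normal, so first sensitize the animals by removing the redundant ligand DAF-28.

Processing requires enzyme and precursor to meet. Map each separately, using reporters that preserve genomic context. Both travel through the secretory pathway, so they might also meet after release. Intestinal enzyme could then equal or exceed neuronal enzyme in rescuing a defect in neuronal insulins. Neuronal rescue alone therefore cannot name the responsible tissue.

It follows that she should express EGL-3 in neurons, in intestine, its other native site, and in muscle, which normally lacks it and tests distant action. Since any might work, non-transgenic siblings supply the negative control.

Let B be the dauer frequency with daf-28 alone, M that of the double mutant, and T that of transgenic animals. Enzyme loss adds M − B, and the transgene takes away M − T. Hence:

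Fractional rescue = (M − T)/(M − B).

T also depends on dose and promoter leak. Compare expression across lines, and test the promoters with a cell-bound component. The insulin receptor should rescue its own mutant from intestine but not from neurons or muscle.

If distant rescue works through the proposed insulins, deleting them should abolish it. Check cleavage by blotting tagged substrate from rescued worms beside enzyme-null and uncleavable controls. Run reducing and non-reducing gels, since a terminal tag on a reducing gel can miss a failed distal cut.

None of this establishes normal need. The decisive step is to remove endogenous enzyme from each tissue and confirm with single-copy rescue.

She must check rather than expect distant rescue. Evidence is sparse, extracellular cleavage is only inferred, and labs differ for unknown reasons. Other phenotypes are fully rescued from certain neurons while intestine or other neurons fail.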